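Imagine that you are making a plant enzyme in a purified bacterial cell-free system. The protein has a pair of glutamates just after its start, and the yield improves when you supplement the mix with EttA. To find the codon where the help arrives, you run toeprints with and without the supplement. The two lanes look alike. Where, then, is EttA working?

It could still be working at those glutamates. Ribosomes probably fall off there, and a departed ribosome leaves no toeprint. So catch them with EttA-EQ2, an ATPase-deficient mutant that binds and cannot let go. Some get stuck at the start codon, but enough can travel on to the motif. Set up six reactions: buffer, active EttA and EQ2, each on the native message and on one encoding glutamines instead. Look for an internal EQ2 band that the glutamine version loses. Few templates have been mapped this way, so check your answer with reporter mutations.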